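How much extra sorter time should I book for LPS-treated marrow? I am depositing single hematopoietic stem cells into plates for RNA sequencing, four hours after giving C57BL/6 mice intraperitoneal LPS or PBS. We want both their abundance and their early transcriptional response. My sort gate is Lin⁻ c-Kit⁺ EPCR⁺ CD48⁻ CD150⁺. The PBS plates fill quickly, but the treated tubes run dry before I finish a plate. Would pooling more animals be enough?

**Accepted answer:** Change the gate before adding mice. EPCR (CD201) is heavily downregulated at your harvest time, which mimics a shortage and sends responding stem cells to waste. Pooling would preserve that bias in your sequencing.

Add Sca-1, then sort and enumerate viable singlets that are Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ from both arms. Keep EPCR as an index-sort measurement and report it independently. Expect comparable totals at four hours, although the supporting data are few. A trial sort comparing yields and Sca-1 and c-Kit brightness will check this in your hands.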